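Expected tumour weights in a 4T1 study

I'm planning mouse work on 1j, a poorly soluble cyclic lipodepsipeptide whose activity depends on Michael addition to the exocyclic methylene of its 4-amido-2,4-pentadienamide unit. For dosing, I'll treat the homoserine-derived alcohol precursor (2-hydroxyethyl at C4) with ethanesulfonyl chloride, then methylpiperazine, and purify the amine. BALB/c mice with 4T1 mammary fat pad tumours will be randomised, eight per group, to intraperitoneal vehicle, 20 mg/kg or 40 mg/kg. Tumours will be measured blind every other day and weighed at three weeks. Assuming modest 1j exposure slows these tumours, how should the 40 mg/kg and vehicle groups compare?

An amine prodrug of this kind of Michael acceptor works by elimination. The hydrogen at C4 is made acidic by the conjugated amide, and its loss expels an amine from the adjacent carbon, restoring C4=CH2. Masking the reactive group is therefore acceptable, provided the side chain is CH2–NR2, as it would be from a serine-derived hydroxymethyl precursor.

Your homoserine precursor instead gives CH2–CH2–NR2. The piperazine is one carbon too far away for that retro-Michael reaction, so you will have an ordinary tertiary amine that should not eliminate under physiological conditions. Even forced elimination would give a vinyl group, or an ethylidene after isomerisation, leaving a compound with one more carbon than 1j.

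The mice would therefore receive essentially no 1j at either dose. **Expect the 40 mg/kg and vehicle groups to have similar growth curves and three-week tumour weights**, within normal scatter. The amine could have some activity or toxicity of its own, but any difference could not be credited to 1j, and a negative result would say nothing about its efficacy.

Before using animals, make the methylpiperazine adduct from the serine-derived alcohol, or by adding methylpiperazine to 1j itself. Confirm by LC-MS against authentic 1j that it releases the parent in pH 7.4 buffer and mouse plasma at 37°C, and check that it inhibits 4T1 cells in culture. If it does, your dosing study can test the intended question.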